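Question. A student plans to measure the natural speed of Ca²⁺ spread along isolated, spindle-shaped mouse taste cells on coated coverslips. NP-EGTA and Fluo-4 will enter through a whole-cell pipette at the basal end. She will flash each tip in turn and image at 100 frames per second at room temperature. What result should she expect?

Model answer. Every cell receives a reagent that can interfere with the process under study, so none provides an undisturbed reference. Congo red likewise can stunt fragile bacteria while staining their polysaccharide, making production look low.

Here the cage is a chelator, constantly renewed from one end. In cochlear hair cells this arrangement slows spread, especially toward the pipette, probably by creating a sink. She should suspect, but cannot assume, similarly low speeds and a false preference for the apex.

She should measure intact cells loaded with both compounds as AM esters. The hair cell recipe, 20 µM each for 40 minutes at 37°C, may need reducing for isolated cells. She should compare directions at similar amplitudes and accept an asymmetry only if unpatched cells show it.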